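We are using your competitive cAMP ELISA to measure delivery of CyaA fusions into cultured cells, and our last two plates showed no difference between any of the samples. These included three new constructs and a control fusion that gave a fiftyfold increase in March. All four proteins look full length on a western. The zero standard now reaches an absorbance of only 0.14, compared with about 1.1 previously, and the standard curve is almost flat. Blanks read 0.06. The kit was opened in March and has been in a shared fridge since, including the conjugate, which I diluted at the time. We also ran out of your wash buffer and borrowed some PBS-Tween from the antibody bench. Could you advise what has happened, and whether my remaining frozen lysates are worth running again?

The most likely cause is that the conjugate has lost activity during storage at working dilution. The zero standard should give the highest signal in a competitive assay, and yours is barely above the blank, so detection has failed and these plates say nothing about your constructs. Your lysates are worth running again, but please keep them frozen until the standard curve is restored.

The borrowed buffer is the next suspect. Antibody buffers often contain sodium azide, which inhibits HRP, and phosphate can inhibit alkaline phosphatase, so check which enzyme your kit uses and return to the specified wash buffer. Less likely causes are deteriorated substrate or antibody, or strips that became damp in the opened pouch.

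For a quick check, mix a few microlitres of the old conjugate with 100 µL of substrate. Little or no colour, when fresh conjugate at the same dilution develops strongly, confirms the cause. If neither develops, replace the substrate. Colour alone doesn't prove that the conjugate still binds, so also run duplicate zero standards with old and fresh conjugate, each with the correct and borrowed wash buffers. You will need replacement wash buffer and, if no concentrate remains, new conjugate. If fresh conjugate with the correct buffer still reads low, use a new kit, and send us the lot number and raw readings.

Once the zero is back near 1.1, run a full curve with your control fusion lysate and a negative sample before committing the rest. cAMP keeps well frozen, particularly at minus 80, provided phosphodiesterases were inactivated by acid or boiling. Thaw the lysates once, aliquot them, and test two dilutions, such as 1:2 and 1:20, with standards in matching buffer. If the curve is good but the control stays low, repeat the infection with fresh cells.

In future, dilute only enough conjugate for that day, and store the concentrate as its label directs.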